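Empty agar plates can be misread as proof that a bacterial library holds no oxidant-tolerant mutants. Yet a dose of diamide that only delays a broth culture can prevent every colony. Crowded cells probably consume the chemical together, while isolated cells face a continually renewed supply.

Likewise, a correction factor obtained from biscuits rich in egg understates the allergen in biscuits containing traces. The assay detects a smaller share at low levels, although nobody knows why.

Both errors follow one logic: a calibration is used beyond the conditions that produced it.

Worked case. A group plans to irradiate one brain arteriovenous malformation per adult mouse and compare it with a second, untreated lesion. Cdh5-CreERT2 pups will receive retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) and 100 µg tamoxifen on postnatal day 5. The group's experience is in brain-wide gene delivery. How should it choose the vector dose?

The only experience available concerns a different task, and estimates drawn from it will lean toward that task's requirements. Brain-wide delivery corresponds to the broth and the egg-rich biscuit. Starting two lesions probably takes vastly fewer transduced cells, so even a cautious reduction will be too generous. At 1×10⁹ genome copies, nearly 60 lesions form and survival falls, spoiling the paired comparison.

Work backwards from the lesions required. A rough, thinly supported rule allows 1.6×10⁷ copies per lesion, so about 3×10⁷ gives two, in mice that reach adulthood. Bracket this with 1×10⁷ and 1×10⁸ for each lot, checking spacing and survival. Unlike an allergen concentration, the count also varies by chance: assuming Poisson counts, only about 57% of brains will hold at least two lesions, so enrol extra pups.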